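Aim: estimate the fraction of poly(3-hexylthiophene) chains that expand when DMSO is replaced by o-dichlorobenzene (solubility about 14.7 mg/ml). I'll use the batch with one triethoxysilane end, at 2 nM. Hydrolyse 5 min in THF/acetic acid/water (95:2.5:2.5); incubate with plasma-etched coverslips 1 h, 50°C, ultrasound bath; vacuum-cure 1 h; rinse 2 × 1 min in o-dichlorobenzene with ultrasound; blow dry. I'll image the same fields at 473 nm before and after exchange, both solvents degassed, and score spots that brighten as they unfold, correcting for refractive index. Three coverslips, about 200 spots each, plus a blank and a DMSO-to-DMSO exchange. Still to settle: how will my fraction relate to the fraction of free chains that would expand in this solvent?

I recognise this approach from tethered DNA and proteins, where it relies on a single attachment point, a surface that the molecule otherwise avoids, and a signal that follows shape. I need to ask whether P3HT offers the same things.

My first worry is that many spots are chains lying stuck on the glass, unable to unfold. To distort the answer badly, these would have to be a substantial share of the survivors. But P3HT has greasy side chains and no strong means of binding hydrophilic, plasma-treated glass. Two ultrasonic rinses in a solvent that dissolves it at 14.7 mg/ml should strip most adsorbed chains while leaving siloxane-bonded ones. That same solvent preference should lift a tethered backbone off the surface during imaging. With only one reactive end, a chain cannot be covalently pinned along its length, and 2 nM makes coupling between chains unlikely. I therefore expect stuck chains to be a small minority. P3HT without the silane, processed identically, would check this in a way the blank cannot.

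Then I ask whether expansion gives brightening, since the backbone is its own reporter. Collapsed P3HT brings segments together and funnels excitation to weakly emitting or quenching sites, whereas well-solvated P3HT is typically several times more emissive. That should comfortably exceed any residual optical error after the refractive-index correction. I could still miss very short chains with few internal contacts, or chains that partly bleach between images. Degassing limits bleaching, and the DMSO-to-DMSO exchange shows both that loss and the rate of chance brightening.

I expect the measured fraction to be a reasonable estimate of the free-chain fraction, probably somewhat low, with most chains responding. I would set the brightening threshold from the DMSO-to-DMSO distribution and report the result as the fraction that detectably expands. A single end tether should have little effect on whether a chain swells in so good a solvent.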